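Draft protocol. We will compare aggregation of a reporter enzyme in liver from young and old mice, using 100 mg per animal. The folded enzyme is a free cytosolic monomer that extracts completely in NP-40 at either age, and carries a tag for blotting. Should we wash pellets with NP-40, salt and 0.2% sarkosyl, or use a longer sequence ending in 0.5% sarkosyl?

Comments. Calling a whole fraction "aggregate" overcounts if other forms contribute. Titration similarly overcounts attachment sites on beads loaded with quantum dots, probably by including groups on the dots' coating. With actin-binding proteins, mild pellets may mostly reflect functional protein and move opposite to aggregation, so they need harsher washes verified to remove actin and retain aggregates.

That problem depends on a normal insoluble pool. This enzyme has none, since its folded form extracts completely. Take the mild route, as extra stringency could sacrifice real aggregates.

1. Homogenize cold, reserving some total homogenate.
2. Wash with NP-40, 1.5 M NaCl and 0.2% sarkosyl, keeping each pellet.
3. Blot, and compare pellet-to-total ratios between ages.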